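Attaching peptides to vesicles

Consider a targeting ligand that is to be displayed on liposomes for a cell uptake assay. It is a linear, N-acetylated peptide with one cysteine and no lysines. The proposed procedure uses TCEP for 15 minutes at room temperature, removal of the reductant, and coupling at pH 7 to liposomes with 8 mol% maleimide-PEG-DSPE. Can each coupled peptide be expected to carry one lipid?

Yes, it can. These conditions deserve caution with a cysteine-tagged nanobody, where they can generate an unexpectedly heavy conjugate. That behavior, so far limited to unmeasured gel bands from one protein, probably reflects an internal disulfide opening and accepting more lipids.

This peptide, however, has a single cysteine and therefore no internal disulfide. It also lacks free amines. TCEP merely converts any disulfide-linked dimers into monomers with one thiol each, so gentler reduction offers no advantage in attachment number. Follow the proposed procedure and confirm the yield as usual.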